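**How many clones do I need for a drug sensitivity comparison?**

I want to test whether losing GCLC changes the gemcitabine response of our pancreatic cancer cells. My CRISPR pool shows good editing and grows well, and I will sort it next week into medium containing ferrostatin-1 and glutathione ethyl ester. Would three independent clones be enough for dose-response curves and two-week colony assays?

Three is a reasonable start, but you may recover none in that medium. These knockouts die chiefly through apoptosis, so ferrostatin-1, though untested, is unlikely to suffice. Nor can you count on the ester to restore glutathione.

Sort and maintain them in fresh 3 mM plain reduced glutathione plus 100 µM β-mercaptoethanol. Include both, as glutathione alone permits a few days' growth but hardly any colonies. Give parental controls the same medium. Experience differs between labs, so confirm drug-free colony formation at days 10 and 17 before interpreting gemcitabine responses.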